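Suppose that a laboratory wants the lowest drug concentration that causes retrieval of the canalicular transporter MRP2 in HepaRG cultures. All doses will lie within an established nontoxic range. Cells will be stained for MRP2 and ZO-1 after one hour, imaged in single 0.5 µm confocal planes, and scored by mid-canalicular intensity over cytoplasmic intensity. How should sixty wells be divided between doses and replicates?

Cell death, the familiar complication of a dose series, is excluded by the chosen range.

The allocation depends more on the score, which samples a thin layer of a space containing scattered projections. Such a sample brightens or dims according to how many projections it intercepts, and this variation competes with weak effects.

Here the projections are microvilli within the lumen. Their uneven sampling probably explains why central ratios are less discriminating in rat liver. If the same holds in HepaRG cells, low doses will appear inactive and the threshold will be set too high.

The first wells should therefore go to validating a ratio of junctional to cytoplasmic signal, omitting the center. Select profiles with two resolved ZO-1 peaks whose heights agree within 15%. On both sides, sum MRP2 in a 0.5 µm window on the peak (M), the next 0.5 µm outward (N), and a deeper 1 µm window (F). Vehicle cultures should agree, and a known retrieval stimulus should lower M/(N + F). If they do, set the replicate number from that ratio's variation between independent cultures, and test as many doses as the remaining wells allow.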